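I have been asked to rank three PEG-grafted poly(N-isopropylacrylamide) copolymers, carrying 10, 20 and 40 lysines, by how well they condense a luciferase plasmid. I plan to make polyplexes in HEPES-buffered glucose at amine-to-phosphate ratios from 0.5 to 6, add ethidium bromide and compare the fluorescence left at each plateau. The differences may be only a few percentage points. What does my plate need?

Each reading combines DNA-bound ethidium with dye background. The shorter copolymers can dim that background by about a quarter without DNA, so subtracting dye alone could exaggerate condensation. For 40 lysines, I don't know.

I'll read dye alone, free plasmid with dye, and every polymer concentration with dye on one plate. If the shifts are negligible against both net plasmid signal and the plateaus, one blank will do. Otherwise I'll rank by (polyplex − matching polymer blank)/(free plasmid − dye alone). That isn't proven more accurate, so I'll leave unresolved any ranking that flips between blanks.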